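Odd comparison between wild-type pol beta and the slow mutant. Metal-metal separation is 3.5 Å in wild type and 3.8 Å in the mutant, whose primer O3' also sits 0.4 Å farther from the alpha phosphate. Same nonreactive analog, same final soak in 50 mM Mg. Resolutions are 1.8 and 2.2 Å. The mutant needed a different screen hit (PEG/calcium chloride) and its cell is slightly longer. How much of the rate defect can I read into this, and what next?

I wouldn't attribute any of the defect to it yet. My first suspect is residual calcium in the mutant's catalytic site, since its longer bonds could produce both shifts. That site can stay mostly calcium after a day in Mg, even when the nucleotide-binding metal has fully exchanged. This may vary with enzyme and soak, so check it directly. Coordinate error comes next, as uncertainties of 0.1 to 0.2 Å per atom make these differences marginal. Different packing could also alter closure.

1. Refine both structures without metal distance restraints. Mg gives six ligands near 2.1 Å, while Ca gives 2.3 to 2.5 Å and sometimes seven. Positive density or an unusually low Mg B factor also suggests calcium. Long bonds without extra density suggest sodium. Test the mutant's catalytic site as a mixture, starting near 0.7 Ca and 0.3 Mg, with B factors near those of its ligands.
2. Calculate anomalous maps, using phosphorus and sulfur as controls. If inconclusive, recollect near 1.9 Å wavelength.
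3. Rerefine wild type at 2.2 Å with the same protocol to see how far the distances move, then superpose the palms and compare helix N and crystal contacts.
4. Make a matched, calcium-free pair by seeding the mutant into the wild-type condition. Failing that, grow both in calcium, wash repeatedly into calcium-free Mg solution with analog, and verify each catalytic site, since identical soaks need not give identical exchange. Collect two or three crystals each.

If the shifts persist with Mg confirmed, they support impaired alignment but cannot predict the size of the defect. Single-turnover kpol and Kd measurements with a Mg titration would test whether catalytic metal binding is weakened.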